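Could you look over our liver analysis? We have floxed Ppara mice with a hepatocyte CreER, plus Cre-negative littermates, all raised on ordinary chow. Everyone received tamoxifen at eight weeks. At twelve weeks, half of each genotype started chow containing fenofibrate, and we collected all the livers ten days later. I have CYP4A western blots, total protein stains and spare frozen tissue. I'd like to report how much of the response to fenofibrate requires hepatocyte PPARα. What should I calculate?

You can use the ordinary comparison of treated and untreated mice within each genotype.

Inducible knockouts can mislead when a dietary ligand has already raised the target before the receptor is removed. Expression left from that period may last for weeks and look receptor independent. In that case, you would have to withhold the ligand, delete, and then restore it. Your mice first ate fenofibrate four weeks after tamoxifen, so there was no earlier drug response to carry over.

1. Verify deletion in the spare tissue. Whole liver includes cells that your Cre does not target, so some intact allele is expected even when hepatocyte deletion is efficient.
2. Check that the CYP4A bands fall within the linear range of detection, and normalize each to total protein. Use a shared reference sample to compare across membranes.
3. For each genotype, subtract the mean on plain chow from the mean on fenofibrate. Use each genotype's own baseline, because PPARα also responds to the animal's fatty acids and deletion may lower resting expression.
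4. Confirm that the controls show a clear increase, since a small denominator would make the next step unstable.
5. Calculate dependence as 1 − (knockout increase / control increase).
6. Fit a model with genotype, treatment and their interaction, treating each mouse as one replicate. Account for sex if you used both. Obtain an interval for dependence by resampling mice within the four groups.

If the knockouts retain some response, look for hepatocytes that escaped recombination before proposing another receptor. Report the result as the fraction of CYP4A induction over ten days of fenofibrate that requires hepatocyte PPARα. The livers you have collected are suitable for that question, and no new feeding schedule is needed.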